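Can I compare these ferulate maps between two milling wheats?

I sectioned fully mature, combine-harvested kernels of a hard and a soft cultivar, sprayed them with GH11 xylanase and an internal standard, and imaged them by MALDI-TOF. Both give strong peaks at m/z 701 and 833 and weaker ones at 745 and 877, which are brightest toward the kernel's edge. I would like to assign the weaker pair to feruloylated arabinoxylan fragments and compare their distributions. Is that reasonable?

The usual first move is to map 745 and 877 against the unmodified oligomers, and that is the right move here.

That reading goes wrong in young grain, where arabinoxylan carries many acetyl groups. Abundant acetylated fragments at 743 and 875 then have M+2 isotopes that an ordinary TOF cannot separate from the feruloylated ions, so the digest needs acetylxylan esterase. Your kernels are all fully mature, and xylanase alone works for mature wheat. A glance at 743 and 875 in your existing spectra can confirm this without another experiment.

Go ahead and normalize the images to your internal standard. Outline matching anatomical regions in both cultivars, and in each divide the summed intensity of 745 and 877 by the summed nonferuloylated oligomer intensity. Keep the peak list identical and use several kernels per cultivar. The result supports a relative comparison, but it is not an absolute ferulate content, because feruloylated and unmodified fragments have different ionization efficiencies.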